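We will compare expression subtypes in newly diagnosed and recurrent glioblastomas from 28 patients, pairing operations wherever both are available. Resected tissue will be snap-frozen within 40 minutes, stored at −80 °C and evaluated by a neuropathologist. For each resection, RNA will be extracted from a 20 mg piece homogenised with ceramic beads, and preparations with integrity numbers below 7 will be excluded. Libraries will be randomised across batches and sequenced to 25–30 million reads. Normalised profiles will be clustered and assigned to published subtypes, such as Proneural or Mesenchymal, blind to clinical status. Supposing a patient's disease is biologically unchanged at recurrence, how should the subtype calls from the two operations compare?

Let's draw the tumour at each operation and mark what we actually sequence. A 20 mg piece is a cube less than 3 mm across, taken from a mass that usually spans several centimetres. For unchanged disease to give matching calls, each cube has to represent its tumour.

Now we shade in the regions. Around necrosis, we have hypoxic cells and abundant macrophages, which push expression towards Mesenchymal. At the infiltrating edge, we have progenitor-like tumour cells mixed with brain, which tend to read as Proneural or Neural. Elsewhere we may find Classical tissue. These differences are as large as those that define the subtypes, so two pieces from one operation can receive different calls. Neuropathology review can confirm viable tumour, but cannot make one piece representative, and homogenising only averages within that piece.

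Could handling also move the calls? With freezing within 40 minutes, an integrity cutoff of 7 and randomised libraries at this depth, we expect little effect, except in samples already near a subtype boundary. We will get an accurate profile of whichever region we happened to pick.

So even with biologically unchanged disease, we should expect a substantial fraction of pairs to disagree, although agreement will probably exceed chance. A Proneural call followed by a Mesenchymal one would not by itself show that the patient's tumour had evolved. To interpret it, we need several separated pieces per resection, perhaps three or four, each with adjacent histology for tumour content and necrosis. We can then compare continuous subtype scores in similar regions and ask whether the differences between operations exceed those within an operation. Only that excess supports a change at recurrence.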